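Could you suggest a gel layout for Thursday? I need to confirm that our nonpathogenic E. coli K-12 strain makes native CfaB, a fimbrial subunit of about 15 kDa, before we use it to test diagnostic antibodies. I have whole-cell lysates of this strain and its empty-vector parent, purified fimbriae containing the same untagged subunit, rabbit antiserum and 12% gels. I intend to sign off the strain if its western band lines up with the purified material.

Your unknown is in lysate, while your standard is clean. Lysate can slow CfaB, so correct protein may sit above the standard and fail your test. On Thursday's gel, mix purified fimbriae into parent lysate before adding sample buffer, aiming for the test band's intensity. Run pure standard, this mixture, test lysate and plain parent lysate side by side, matching growth conditions and cell equivalents. Sign off if the test band aligns with the mixture's band and is absent from the parent. Evidence for the slowing comes from one gel system, but your first two lanes will show whether yours behaves similarly.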